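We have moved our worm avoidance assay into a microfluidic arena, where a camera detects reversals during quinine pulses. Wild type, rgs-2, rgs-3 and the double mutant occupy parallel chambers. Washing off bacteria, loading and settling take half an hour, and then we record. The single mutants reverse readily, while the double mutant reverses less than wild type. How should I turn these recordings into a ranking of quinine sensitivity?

Each recording captures worms that have been fasting since the first wash. During that fast, RGS mutants shift from apparently defective to hypersensitive, at roughly 30 minutes for singles and 45 to 60 for the double. Simultaneous recordings can therefore rank them backward. Record fresh groups of every genotype, including wild type, at 10, 30, 45 and 60 minutes after washing, loading faster for the earliest point. Deliver buffer, dilute and strong quinine, subtract time-matched wild-type responses, and compare whole curves. Timings may differ in your device, so extend any curve still rising.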